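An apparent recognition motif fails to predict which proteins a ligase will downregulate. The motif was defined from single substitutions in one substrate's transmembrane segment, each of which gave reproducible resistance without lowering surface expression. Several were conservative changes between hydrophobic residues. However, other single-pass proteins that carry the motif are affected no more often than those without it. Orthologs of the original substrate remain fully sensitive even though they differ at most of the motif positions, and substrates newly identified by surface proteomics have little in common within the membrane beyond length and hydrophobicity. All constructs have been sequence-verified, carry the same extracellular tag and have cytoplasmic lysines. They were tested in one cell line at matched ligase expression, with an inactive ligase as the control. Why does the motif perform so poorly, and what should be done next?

Most likely the ligase does not require your motif. Even conservative substitutions can interfere with downregulation from a helix that needs no particular sequence, perhaps by altering tilt, self-association or localization. That would explain why your mutants resist while divergent orthologs remain sensitive. A short hydrophobic motif also occurs frequently by chance.

Other possibilities are that the ligase reads shape, packing and position in the bilayer, which many sequences can provide, or that sensitivity depends on juxtamembrane residues, lysine accessibility or a partner protein.

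I would proceed in this order:

1. Replace the whole hydrophobic segment with length-matched polyvaline, keeping the boundary anchors, flanks and lysines, and confirm comparable surface expression. Retained sensitivity means the replaced side chains are dispensable (check native valines with polyleucine). Resistance supports a sequence requirement.
2. If it resists, map the resistant positions onto a helix and compare side-chain size across orthologs. Positions that tolerate almost no hydrophobic substitution and cluster on one face support a packing surface. Add them back, allowing for partial rescue.
3. Swap transmembrane segments and juxtamembrane regions separately between a substrate and a motif-bearing nonsubstrate, and scan both flanks. A swap can also confer sensitivity simply by removing an interfering segment.
4. Insert one to four residues to alter helix register, and separately vary lysine distance from the membrane, checking surface expression throughout.
5. Compare colocalization, ligase association and ubiquitination to distinguish failures of encounter, binding and ubiquitin transfer.

If no transferable element emerges, scan a divergent ortholog and two unrelated substrates, then test any shared structural rule on proteins not used to derive it. Until the replacement is tested, report only that these substitutions are incompatible with downregulation.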